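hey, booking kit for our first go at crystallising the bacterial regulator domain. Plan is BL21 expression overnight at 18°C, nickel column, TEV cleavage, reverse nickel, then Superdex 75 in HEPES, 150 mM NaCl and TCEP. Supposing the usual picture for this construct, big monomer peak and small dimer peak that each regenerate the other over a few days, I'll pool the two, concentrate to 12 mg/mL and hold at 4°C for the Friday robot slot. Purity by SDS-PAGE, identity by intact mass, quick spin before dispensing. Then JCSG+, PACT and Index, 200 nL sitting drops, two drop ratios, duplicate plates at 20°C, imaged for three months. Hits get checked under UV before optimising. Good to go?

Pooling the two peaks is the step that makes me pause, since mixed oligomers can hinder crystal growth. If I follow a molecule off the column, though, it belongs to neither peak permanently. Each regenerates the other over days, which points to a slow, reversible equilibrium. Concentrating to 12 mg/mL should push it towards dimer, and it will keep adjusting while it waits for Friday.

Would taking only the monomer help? It would give a uniform sample for a while, but it would also bet everything on the monomer, and peak height says nothing about which form packs into a lattice. The more useful question is how long either pool stays distinct. The peaks resolve on the column and take days to regenerate each other, so a fresh pool should remain largely one species through the first hours in a drop, when nucleation can already begin.

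A pooled sample never gets that window. If just one form crystallises and the other interferes, all three screens could come up empty, leaving no hit to optimise and no hint of why. The gel and denaturing mass would look perfect either way. I can't be sure that the mixture would fail, but the column has already done the separation, and storing the pools until Friday would gradually undo it.

I would screen monomer and dimer separately, at the same concentration, dispensing on the day they elute. Move the Superdex run to Friday morning and let the concentrated protein spend the preceding few days at 4°C, which may also enlarge the dimer peak enough for full screens.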